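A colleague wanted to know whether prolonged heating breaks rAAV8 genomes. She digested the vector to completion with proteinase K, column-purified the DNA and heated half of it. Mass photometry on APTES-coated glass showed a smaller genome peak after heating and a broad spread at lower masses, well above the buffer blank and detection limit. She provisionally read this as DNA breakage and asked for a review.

Her reading is reasonable. Broad low-mass counts become misleading when intact capsids repeatedly bind to and leave glass, producing a background that blanks miss and that changes with heating. Her digestion and purification removed the capsids before either aliquot was measured, so that source is absent.

The buffer blank and unheated DNA are therefore suitable controls. She should carry on with matched concentrations and acquisition times, compare the fraction of counts below the genome peak across replicates, and report the shift toward smaller DNA within the detectable range.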